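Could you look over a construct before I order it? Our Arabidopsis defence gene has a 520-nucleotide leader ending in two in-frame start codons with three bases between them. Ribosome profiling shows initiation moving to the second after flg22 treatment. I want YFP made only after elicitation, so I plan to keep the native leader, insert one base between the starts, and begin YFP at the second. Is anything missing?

Give the first start a strong Kozak context (adenine-rich, with a purine at −3) and also add 15 nucleotides between the starts. Keep your full leader and extra base, making 19 intervening bases, with no new start or decoy-frame stop.

A frameshift cannot stop resting ribosomes from scanning past the first start and making YFP. Either added change alone may still leak, whereas induction can survive both together. This rests on one leader, so compare the combination with each single change under mock and flg22, using immunoblots as well as fluorescence.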